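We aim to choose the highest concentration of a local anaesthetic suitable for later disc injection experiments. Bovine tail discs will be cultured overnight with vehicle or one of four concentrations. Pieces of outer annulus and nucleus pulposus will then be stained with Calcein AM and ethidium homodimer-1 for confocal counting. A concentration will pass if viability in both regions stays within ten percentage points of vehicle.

The outer annulus endpoint requires digestion before staining. Stained directly, this bovine tissue shows its damaged cells but few of its living ones. Even the vehicle group would read almost entirely dead, leaving no room for a ten-point fall, and a dose that harms the annulus could pass.

**Preparation.** All pieces, cut to 3–5 mm, will receive 1 mg/mL Collagenase P in serum-free high-glucose DMEM for 1 hour at 37°C before the dyes. Healthy outer annulus reads about 90% viable after this treatment.

**Controls.** Each region will have fresh live and killed controls, processed identically and used together to fix the imaging settings. Killed tissue alone cannot show that living cells are being missed, because no green is expected in it.

**Outcome.** Viability will be 100 × green/(green + red), from at least three images per piece, averaged by region within each disc.

**Decision.** Using counts from pretreated pieces only, we will advance the highest concentration that stays within ten points of vehicle in both regions.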